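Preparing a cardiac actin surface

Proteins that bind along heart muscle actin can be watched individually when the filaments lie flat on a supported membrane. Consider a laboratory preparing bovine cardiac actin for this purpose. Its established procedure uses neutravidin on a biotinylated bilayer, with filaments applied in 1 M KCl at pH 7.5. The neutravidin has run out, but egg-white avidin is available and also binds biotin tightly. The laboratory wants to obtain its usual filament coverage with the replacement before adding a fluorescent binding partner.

Replacing the linker means reconsidering the loading buffer. With avidin, the filaments should be applied in 50 mM KCl, because keeping 1 M can leave the membrane almost empty.

Tight binding describes how firmly biotin is held once it arrives. Capture also depends on whether the filament can approach. Actin carries a negative charge, and avidin (pI about 9.5–10) attracts it until salt screens the interaction. Avidin's sugars may then hinder contact, although this remains a hypothesis. Neutravidin (pI about 6.3) captures filaments at either concentration. Native streptavidin (pI about 5) repels actin and needs 0.5–1 M KCl.

Prepare the membrane with about 0.1 mol% biotin-PEG lipid, saturate it with avidin and remove unbound protein. Stabilise the filaments with phalloidin, using one biotinylated monomer for every five unmodified ones. Transfer them with a cut tip to a final actin concentration of 10–100 nM, since stronger suspensions tend to deposit knots. Leave each portion for about ten minutes and continue until coverage levels off, usually after two to five portions. Flush with five to ten chamber volumes of loading buffer.

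Inspect the surface in two ways. TIRF shows fully tethered filaments as still lines, while widefield reveals whether spots belong to filaments waving from one attachment. If filaments float above vacant avidin, reduce the salt before supplying more. If they float above a crowded surface, loading is complete.

Specificity requires its own test because the attraction that aids capture can also retain actin without biotin. Prepare a matching surface with biotin-blocked avidin, and return to neutravidin if it holds many filaments. Check retention in the binding assay buffer as well.

These guidelines have mainly qualitative support. For a different actin source, intermediate salt, another pH or charged lipids, confirm them over a short salt series with blocked controls.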